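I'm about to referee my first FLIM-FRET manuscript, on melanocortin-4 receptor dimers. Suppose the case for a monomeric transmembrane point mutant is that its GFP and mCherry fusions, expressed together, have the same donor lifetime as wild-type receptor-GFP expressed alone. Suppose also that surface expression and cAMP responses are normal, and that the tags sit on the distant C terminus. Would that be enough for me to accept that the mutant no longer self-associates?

No. Ask for the lifetime of the mutant GFP fusion with no acceptor. That comparison shows an absence of FRET only if the two donors have the same baseline.

They need not. In the receptor TGR5, a construct mutated well away from its tag has a donor-only lifetime roughly 0.4 ns above wild type, despite normal trafficking and signaling. Should this melanocortin construct have a similar offset, substantial quenching would merely bring it down to the wild-type reference, and a dimer would be reported as a monomer. The absence of negative efficiencies would not exclude that.

Request paired samples, with and without acceptor, for both mutant and wild type in each session. About ten donor-only cells per construct, imaged in the same compartment with the same settings, will let you compare baselines. The authors should then report E = 1 − τDA/τD, using each construct's own amplitude-weighted lifetimes with acceptor (τDA) and without (τD). If the mutant still comes out near zero, the loss of FRET stands.

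Recommend revision, and make the monomer claim conditional on that control.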